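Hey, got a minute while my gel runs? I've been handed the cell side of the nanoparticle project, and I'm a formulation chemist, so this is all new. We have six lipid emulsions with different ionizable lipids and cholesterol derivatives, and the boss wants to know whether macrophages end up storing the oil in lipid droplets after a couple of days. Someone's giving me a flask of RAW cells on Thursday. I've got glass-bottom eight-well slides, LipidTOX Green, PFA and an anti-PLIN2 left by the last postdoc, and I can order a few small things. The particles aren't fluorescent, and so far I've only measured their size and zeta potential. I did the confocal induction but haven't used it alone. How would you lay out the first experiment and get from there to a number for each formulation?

I'd measure the area per cell of LipidTOX-positive objects that have a PLIN2 ring and no ring of the lysosomal marker LAMP2. LipidTOX also stains swallowed emulsion sitting in endosomes and lysosomes. PLIN2 coats the cell's own droplets, but in RAW cells given LDL carrying cholesteryl hemisuccinate it can also appear to ring lysosomal lipid. That may not hold in every lab or for your cholesterol derivatives, so check each formulation with both markers.

Order Hoechst, saponin, BSA-complexed oleate, anti-mouse LAMP2 from a different host than your anti-PLIN2, and matching cross-adsorbed secondaries, red for LAMP2 and far-red for PLIN2.

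Grow the cells in DMEM with 10% FBS, scrape to passage, and spend the first week testing the staining on untreated cells and cells given 200 µM oleate overnight. Include a well without primary antibodies, and book someone to sit with you at the confocal. Oleate should give obvious PLIN2 rings.

For the real experiment, seed about 10,000 cells per well in 300 µL, since RAW cells overgrow quickly. One slide holds your six emulsions, vehicle and oleate. Dose the next day at equal oil concentration, trying 25 and 100 µg/mL on separate slides, and leave for 48 hours. Check particle size in medium beforehand, as aggregation changes uptake.

Wash, fix in 4% PFA for 15 minutes, and block for 30 minutes in 1% BSA with 0.05% saponin. Use that buffer for the primaries (try 1:200 overnight at 4°C) and secondaries (1:500 for an hour). Finish with LipidTOX at 1:200 and Hoechst for 30 minutes, and image in PBS. Avoid methanol and Triton, which damage droplets.

Take short 63x stacks with fixed settings, choosing fields by nuclei, until you have about 100 cells per well. In CellProfiler, outline cells from their cytoplasmic background, detect green objects and score both rings in single slices. LAMP2 peaks flanking a green core indicate an endolysosome, regardless of PLIN2. Set that cutoff so oleate droplets stay negative. Report droplet area per cell relative to vehicle across three independent experiments, alongside cell number and separate areas for LAMP2-only, double-ringed and unassigned lipid. Mostly LAMP2-ringed lipid suggests uptake without droplet storage.

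Cells can also make droplets from their own lipid under stress, so follow up your best formulations with a fluorescent fatty acid-labelled triglyceride in the oil to trace the source.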